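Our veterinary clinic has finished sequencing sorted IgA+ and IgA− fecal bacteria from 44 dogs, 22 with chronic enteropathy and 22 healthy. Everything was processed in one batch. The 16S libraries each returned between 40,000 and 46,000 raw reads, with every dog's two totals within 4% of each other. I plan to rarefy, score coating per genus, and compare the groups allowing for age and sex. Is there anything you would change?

Go ahead with the analysis you describe. Extra care is needed when an animal's two fractions were sequenced to substantially different depths, because that difference can affect coating scores even after rarefying. In that case, you would record log2(IgA+ reads / IgA− reads) from the raw totals, test it, and use it as a covariate. Your pairs agree within 4%, which puts that quantity within about 0.06 of zero for every dog. There is practically no imbalance to adjust for, and a single batch needs no batch term.

Rarefy to a depth that all the processed libraries reach, and leave out genera absent from at least 75% of the dogs. Add a pseudocount to the relative abundances in each fraction and take −(log pos − log neg)/(log pos + log neg).

Compare overall profiles by PERMANOVA with Euclidean distances, then fit score ~ enteropathy + age + sex for each genus. Apply false discovery correction and bootstrap the significant effects, since the scores are not normally distributed. Confirm that those effects remain when zero counts are excluded.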